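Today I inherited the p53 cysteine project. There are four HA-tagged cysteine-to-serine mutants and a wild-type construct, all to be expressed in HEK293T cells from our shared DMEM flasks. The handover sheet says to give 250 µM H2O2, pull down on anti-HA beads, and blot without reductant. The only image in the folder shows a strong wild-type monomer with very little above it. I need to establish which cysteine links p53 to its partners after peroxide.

I cannot score the loss of a band until wild type produces one. The shared medium is the 4.5 g/L glucose formulation, in which a peroxide bolus may leave almost no p53 complexes. Presumably plentiful NADPH keeps the disulfides reduced, though that is unproven.

So the mutants can wait while I move cells into DMEM with 1 g/L glucose. They will stay in it through transfection and treatment, since a last-minute buffer swap does not recover the signal. I will pilot one night against three days of adaptation.

Because this advice rests on few blots, wild type gets tested in both formulations, each with untreated dishes to expose oxidation from glucose limitation itself. Diamide at 200 µM for 15 minutes sets the approximate signal I hope peroxide will reach.

At harvest, cells get five minutes at 37°C in PBS containing 100 mM N-ethylmaleimide, then lysis buffer containing 100 mM iodoacetamide. Half of each eluate gets reduced. Once wild type shows clear, reducible complexes, I can compare the mutants under that condition.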